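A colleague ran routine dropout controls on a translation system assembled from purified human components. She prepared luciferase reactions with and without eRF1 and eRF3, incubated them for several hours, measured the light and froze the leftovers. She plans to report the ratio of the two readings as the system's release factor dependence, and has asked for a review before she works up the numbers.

A ratio near one would invite the wrong conclusion that the factors are dispensable or already present as contaminants. During long incubations, ribosomes deprived of them seem to accept a mismatched tRNA at the stop and carry on, making longer protein that may still emit light. She needs to see how long her products are.

She should first confirm that the reporter has an N-terminal tag, and rerun with one if necessary. The distances to the next in-frame stop and the message end, at 0.11 kDa per codon, tell her what the gel must resolve. Every reaction should supply both an activity reading and a Western sample, including a new control lacking an elongation factor to represent failed synthesis.

The decisive observation is a set of higher bands that appears upon omission and withstands RNase A. Shifts that collapse on digestion instead indicate peptidyl-tRNA, which she should seek on a neutral-pH gel beside a known stalling construct. She should examine whole lanes so that dispersed product is not scored as missing, enlarge faint reactions, and deplete tagged elongation factor if it warps the bands.

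The activity figure needs a linear scale with room for two nearly full bars. Detecting a small difference takes roughly 16 × (pilot standard deviation / difference)² independent reactions per condition, for 80% power at 5% significance.

Contamination requires its own test. She should probe one reaction's worth of each cell-derived ingredient for eRF1 and eRF3 against standards reaching about 2% of the working dose. She should also reproduce the shift with a second protein, and demonstrate it at an ordinary stop in the same mixture before claiming that anything bypasses these factors.

Experience elsewhere is mixed, and the supporting evidence infers extension from gel behavior in a single system. Her own paired measurements must settle whether it applies, particularly with brief incubations or restricted tRNA pools.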